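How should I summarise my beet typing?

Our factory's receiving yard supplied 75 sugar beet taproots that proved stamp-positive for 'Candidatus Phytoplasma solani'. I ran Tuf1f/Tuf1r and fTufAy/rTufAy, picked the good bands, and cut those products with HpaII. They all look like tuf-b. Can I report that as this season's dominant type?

You first need the roots that gave no good band, because that PCR can miss almost half of infected beets. Rerun their original DNA with fusAF1/tufBR1, then semi-nested fusAF2/tufBR1, before trying repeats. Most should amplify, though support for this is limited, so track your recovery.

Next, digest all products with TaiI at 65°C, separately from HpaII at 37°C, alongside references amplified the same way. Tuf-d passes for tuf-b under HpaII alone, so your apparent dominant type could really be tuf-d.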